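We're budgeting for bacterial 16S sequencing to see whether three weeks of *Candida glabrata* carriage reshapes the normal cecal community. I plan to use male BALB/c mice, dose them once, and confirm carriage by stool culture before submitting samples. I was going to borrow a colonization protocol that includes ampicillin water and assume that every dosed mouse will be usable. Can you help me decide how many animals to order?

Your order depends on how many mice stay colonized without ampicillin. The drug would reshape the community before you could ask what the yeast does to it, so remove it from the protocol.

Female C57BL/6J mice on chow can carry ATCC 2001-background yeast for three weeks untreated, at approximately 10³ CFU/g of cecum. However, findings vary from lab to lab, including outright clearance, and your BALB/c males need checking too.

Begin with a few cages on plain water. Administer 10⁸ viable wild-type cells by gavage, with buffered saline for controls housed elsewhere. Follow individual stool counts to day 21, then culture the ceca. Use chromogenic Candida agar and undiluted homogenate, since a carrier may yield just a handful of colonies.

If most mice plateau and finish positive, with controls negative, divide the number of carriers your sequencing comparison needs by the fraction still positive. Needing twelve with three quarters retained would mean dosing sixteen, plus a margin for the pilot's imprecision. Real clearance would mean redesigning the study, so buy only the pilot animals now.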